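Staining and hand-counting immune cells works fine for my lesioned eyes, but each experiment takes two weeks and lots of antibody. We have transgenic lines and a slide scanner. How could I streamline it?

I'd scan the slides and count automatically in QuPath, which is free, but keep L-plastin staining for early lesions. In the first three days or so after destructive injury to adult zebrafish retina, mpeg1 reporters can miss many apparent macrophages despite labelling controls well. The mpeg1 line may suffice for uninjured or regenerated retina, or selective ablation with little infiltration. Use mpx or lyz for neutrophils.

Fix eyes in 4% methanol-free paraformaldehyde overnight at 4°C, sink them in 30% sucrose, and embed several per block. Cut at 12 to 16 µm, or 5 µm for crowded lesions. To save antibody, titrate anti-L-plastin and use about 100 µl under Parafilm overnight, then secondary for an hour. Add DAPI, mount and scan within a few days, avoiding heat and alcohols to preserve fluorescence. Use a 20x objective, fixed exposures and a short z-stack if available. That should take under a week.

In QuPath, outline the retina, detect intact nuclei and classify them by surrounding L-plastin, regardless of reporter signal, training on both lesioned and control eyes. Count three to five matched sections per eye and treat each fish as one replicate. Where cells clump, positive area is more reliable than cell number. Exclude the autofluorescent photoreceptor outer segments. L-plastin labels other leukocytes too, so check identity with Mpx and H&E at each time point.

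Validate against blinded hand counts, and drop the antibody only at time points where reporter and L-plastin agree. Keep spare slides frozen. A directly conjugated anti-GFP antibody helps weak signal, but may not recover the missing cells. If you only need totals, flow cytometry of dissociated retinas takes a day, but loses location and also misses reporter-negative cells.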